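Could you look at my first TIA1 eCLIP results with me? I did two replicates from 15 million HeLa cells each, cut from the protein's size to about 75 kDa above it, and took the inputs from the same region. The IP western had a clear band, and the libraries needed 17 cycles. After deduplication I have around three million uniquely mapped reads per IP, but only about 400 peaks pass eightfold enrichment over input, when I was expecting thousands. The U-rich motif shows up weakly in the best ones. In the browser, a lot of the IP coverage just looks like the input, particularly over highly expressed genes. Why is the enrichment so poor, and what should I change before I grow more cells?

Most likely, background RNA is diluting real TIA1 signal. Your depth and cycle number are reasonable, and the western only proves protein recovery.

1. Underdigestion or weak washing is my first suspect. Titrate RNase I (10, 40 and 200 units per mL) and wash thoroughly with 1 M salt.
2. Crosslinking may be weak. Check the lamp and use 400 mJ/cm², lid off.
3. Shallow inputs can hide peaks. Check their depth and include introns in peak calling.

Start by reanalysing at fourfold enrichment. Reproducible U-rich peaks downstream of 5′ splice sites and in 3′ UTRs would make these data usable.

Otherwise, run the titration with pCp-biotin labelling and a minus-UV control. Minus-UV signal indicates carryover, while faint signal throughout suggests poor crosslinking. If strong carryover survives better washing, try another nitrocellulose, since some retain free RNA, though that alone is unlikely to explain enrichment this poor. If high RNase doesn't collapse the smear towards 43 kDa, try another antibody.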